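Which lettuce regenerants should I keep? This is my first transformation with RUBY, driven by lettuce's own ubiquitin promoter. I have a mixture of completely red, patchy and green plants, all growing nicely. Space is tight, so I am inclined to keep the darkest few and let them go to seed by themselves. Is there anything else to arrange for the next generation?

Arrange some pollen donors. Sow untransformed lettuce now and again at intervals, so that some is blooming whenever your transformants are.

The darkest plants are the ones least likely to self. Where ordinary lettuce gives a thousand seeds or more, you should allow for anything from none to about fifty. They seem to be male sterile, and neither lush leaves nor yellow pollen rules that out.

As soon as the first heads open, rub wild-type pollen on their stigmas, label them, and pick them roughly a fortnight later. Unlabeled heads can self. Even with this help, think in tens of offspring.

Keep at least twice as many lines as you need, including some patchy ones, since those usually seed and can throw fully red progeny. The evidence covers few plants and cultivars, and deep red crisphead plants may not survive transplanting, so watch survival and seed fill in yours.

Should you only need a visible marker, rebuild with the milder Arabidopsis ubiquitin 10 promoter and pea RBCS terminator. Skip 35S, which lettuce often silences.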